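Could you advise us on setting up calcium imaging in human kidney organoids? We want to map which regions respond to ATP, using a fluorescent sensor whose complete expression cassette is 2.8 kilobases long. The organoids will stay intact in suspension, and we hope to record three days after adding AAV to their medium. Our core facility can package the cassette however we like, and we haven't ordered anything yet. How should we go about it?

Most people would ask first whether the sensor fits, but 2.8 kilobases is comfortably below AAV's limit of about 4.7.

The weightier matter is that you have a family of carriers to choose from, and your map will include only the cells that the chosen one reaches. Such choices tend to be made on reputation, yet success in other tissues or in living animals is an unreliable guide to a particular culture. Cells that receive nothing simply drop out of the measurement.

For you, the familiar candidates would be AAV2, the culture standard, and AAV9, the favourite in animals. Expect weak fluorescence from the first and perhaps none from the second. Regions without sensor could then be scored as unresponsive, or you might decide that the sensor needs longer to appear.

Start with AAV6, which gives signal almost throughout kidney organoids within three days. That is an empirical finding with a narrow base, and receptor preference is only a possible explanation. Order a small pilot of identical GFP cassettes in AAV6 and AAV2. Count the cells in a dissociated sibling, and add 100,000 vector genomes per cell to single organoids in low-adhesion wells, keeping an untreated control. At 72 hours, take confocal stacks and stain with LTL and for PODXL to see whether proximal tubules and podocytes are both covered. Then repeat with the sensor in the winning capsid, at the lowest dose that covers your regions without harming them.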